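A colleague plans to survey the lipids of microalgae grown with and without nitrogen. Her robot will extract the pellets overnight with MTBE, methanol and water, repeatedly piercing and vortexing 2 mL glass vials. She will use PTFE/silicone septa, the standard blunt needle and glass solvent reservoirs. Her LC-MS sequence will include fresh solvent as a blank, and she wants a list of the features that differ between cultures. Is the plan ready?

The septa need attention first. Under this treatment they put intense polysiloxane peaks into extracts, and glass reservoirs will not prevent it. How much those peaks affect lipid signals or identifications is not established, but plain PTFE discs make them more than 100-fold smaller. She should order discs along with a conical side-port needle, because her blunt one would occasionally core them.

The overnight queue then matters, as discs do not reseal. She should add labeled standards beforehand, hold waiting vials at 4°C, and weigh a pierced vial of solvent across the longest delay. Steady standard ratios would not rule out evaporation. If the loss matters, a shorter wait is the first thing to try.

Her fresh solvent blank bypasses the extraction caps. Since the effect is established on just one robot, she should put blanks under both closures through every piercing and vortex, then compare the series spaced at 74.019 Da. Low peaks in both would clear her septa, while high peaks in both would point to solvents, other vials or the LC. If discs give a sharp reduction, she should extract the algae under discs.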